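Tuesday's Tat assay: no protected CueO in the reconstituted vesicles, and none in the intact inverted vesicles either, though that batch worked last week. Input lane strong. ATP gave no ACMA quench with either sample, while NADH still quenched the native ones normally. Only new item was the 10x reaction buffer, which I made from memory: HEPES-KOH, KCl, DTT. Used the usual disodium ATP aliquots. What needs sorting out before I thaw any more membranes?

Your buffer is missing magnesium. The ATP synthase hydrolyses MgATP, and disodium ATP supplies none, so there was no proton motive force to drive Tat. The normal NADH quench fits, showing that the native vesicles are still sealed and can respire.

Remake the buffer from the written recipe, checking the pH and any other omissions. A typical level is 50 mM MgCl2 in the 10x stock, giving 5 mM final. Keep magnesium a millimolar or two above ATP, and include your usual regenerating system.

If you have any of Tuesday's vesicles left, run ACMA in the suspect buffer, add ATP, then add 5 mM MgCl2. A quench that appears with magnesium and reverses with CCCP confirms it. Otherwise, thaw just one native aliquot for this. If there is still no quench, try fresh, neutralised ATP. Leftovers kept without magnesium may have shed F1, so repeat a negative with fresh membranes.

Once the quench returns, repeat CueO transport in native vesicles with ATP, NADH and an uncoupler control. Check the reconstituted sample by ACMA before using it, since Tuesday's run says nothing about its quality.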